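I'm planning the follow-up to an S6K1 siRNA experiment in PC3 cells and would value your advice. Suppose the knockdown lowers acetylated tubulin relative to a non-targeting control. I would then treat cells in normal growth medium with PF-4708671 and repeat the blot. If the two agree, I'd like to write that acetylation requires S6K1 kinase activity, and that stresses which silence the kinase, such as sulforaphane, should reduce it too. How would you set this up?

Expect agreement, but it will support neither sentence on its own. Knockdown removes the protein, and PF-4708671 alters its phosphorylation as well as its activity. Both could be disrupting a function that needs no catalysis.

The stress prediction could even be backwards. Although the inhibitor lowers acetylation and elevates phospho-Thr389 in unstressed PC3 cells, sulforaphane elevates acetylation and lowers phospho-Thr389 in mouse fibroblasts. Reduced phospho-S6 is common to both.

For the follow-up, compare inhibitor with vehicle, trying 10 µM for 3 hours and refining as necessary. Probe for phospho-S6 and for acetylated and total tubulin. Take loss of phospho-S6 as your evidence of inhibition, even when Thr389 rises.

For the stress question, try sulforaphane itself on your PC3 cells first. Then run it and its matched control alongside the inhibitor pair before treating them as equivalent. Shared loss of phospho-S6 with diverging acetylation means the drug isn't reproducing that stress.

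Write that knockdown and PF-4708671 each lower acetylation, if your blots show it, and leave the requirement for kinase activity out of the claim.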